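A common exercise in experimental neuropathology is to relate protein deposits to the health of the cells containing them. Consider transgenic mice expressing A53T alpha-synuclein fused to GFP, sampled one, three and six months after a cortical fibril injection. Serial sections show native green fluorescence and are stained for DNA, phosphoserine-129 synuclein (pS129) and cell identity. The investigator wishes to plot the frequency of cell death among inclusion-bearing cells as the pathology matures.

A quick count of double-labelled cells would probably place the curve too low, and pooling cell types could suggest that inclusions become harmless. The first error arises because the small pS129-negative subset is often associated with pyknosis. The second arises because affected neurons survive roughly a week, whereas astrocytes can persist for months and eventually hold most inclusions.

The remedy is to detect first and classify afterwards. With pS129 concealed, select fields and outline intense GFP bodies, whether compact or flame-shaped, against thresholds from unseeded transgenic tissue. Locate each host nucleus in three dimensions. Only then assess pyknosis, pS129 and GFAP, NeuN or Iba1, each independently, without dropping marker-negative cells. Plot pyknotic hosts as a fraction of all hosts per animal, with separate curves by cell type and pS129 status. Support the calls with anti-GFP, ubiquitin and cleaved caspase-3 staining.

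These expectations rest on one strongly overexpressing line. The separate curves show how far they apply to another colony.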